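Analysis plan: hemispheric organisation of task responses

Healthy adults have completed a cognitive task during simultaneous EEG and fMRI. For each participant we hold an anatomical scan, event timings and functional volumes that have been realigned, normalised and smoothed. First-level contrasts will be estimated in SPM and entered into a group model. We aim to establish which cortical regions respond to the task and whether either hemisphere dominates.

Coverage will be verified before any map is interpreted. EEG equipment, probably the cables, can darken images locally. SPM by default retains only voxels above 80% of global mean intensity in every volume, and the group model requires a voxel in everyone. One participant can therefore remove cortex that then appears inactive. Neither looser statistical thresholds nor regional averages of existing contrasts can recover it.

1. We will overlay the group mask and all first-level masks on the anatomy and calculate the included fraction of each region of interest.
2. We will compare dark patches in each mean functional image with the mask holes and cable route. If coverage and intensity are intact, no correction is needed.
3. Where excluded cortex retains signal, we will average the participants' normalised, smoothed mean images, M, into a grand mean, G. Each participant's smoothed volumes will be multiplied voxelwise by C = G / M, guarding against near-zero denominators, and both model levels refitted.
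4. We will inspect the new masks. A drop shared by everyone survives rescaling, so if holes remain we will lower the intensity threshold, supply an explicit brain mask, refit and check again.
5. We will regress activation estimates on regional attenuation, 1 − M / G. A relationship would suggest lingering artefact, while its absence in a small sample offers only modest reassurance.
6. Because rescaling amplifies signal and noise equally, we will compare temporal signal-to-noise ratio between hemispheres, and then test lateralisation directly in homologous regions with matched coverage.

Regions without usable signal will be reported as not assessable. Evidence for rescaling is thin, and it has not been shown to outperform changing the mask, so we will check whether our conclusions hold under both approaches.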